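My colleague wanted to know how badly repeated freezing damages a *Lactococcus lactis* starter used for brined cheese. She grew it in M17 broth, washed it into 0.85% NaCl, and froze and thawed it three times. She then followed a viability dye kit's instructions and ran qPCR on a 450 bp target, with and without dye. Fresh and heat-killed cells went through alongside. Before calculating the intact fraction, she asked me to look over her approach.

The cells met the dye as lactococci in 0.85% NaCl, which is only about 0.15 M. The cheese brine never enters the assay, and her routine approach is appropriate.

The kit's dye, propidium monoazide (PMA), does struggle with *Halobacterium* in roughly 4 M salt. There, salinity and apparently the S-layer leave dead cells looking intact. The remedy combines EDTA spheroplasting in 2 M NaCl and 15% sucrose with a target of about 580 bp. Her suspension has no excess salt to replace, and EDTA would not remove its peptidoglycan wall. She has no reason to adopt that preparation.

I would confirm the usual steps against her notebook and finish the analysis.

1. Each well-mixed suspension should have been split evenly, with PMA added to only one tube at the kit's stated dose.
2. Both tubes should have spent about 10 minutes in the dark, followed by the specified blue-light exposure, typically around 15 minutes, without overheating.
3. DNA should have been recovered from all tubes by the same procedure, suitable for Gram-positive cells, and equal volumes amplified with efficient primers.
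4. For each pair, she should calculate ΔCt = Ct(dyed) − Ct(undyed).
5. She should verify that fresh cells show little delay and killed cells a large one. Any sample approaching the killed value is at the assay's floor.
6. She can then estimate the intact fraction as 2^−(frozen ΔCt − fresh ΔCt). A corrected delay of two cycles, for instance, would mean about a quarter remained intact.

Replicate scatter matters when delays are under a cycle, so she should show the uncertainty. Blends of fresh and killed cells would check the scale, and plating would tell her whether the starter can still grow. Provided her controls behave, nothing needs repeating.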